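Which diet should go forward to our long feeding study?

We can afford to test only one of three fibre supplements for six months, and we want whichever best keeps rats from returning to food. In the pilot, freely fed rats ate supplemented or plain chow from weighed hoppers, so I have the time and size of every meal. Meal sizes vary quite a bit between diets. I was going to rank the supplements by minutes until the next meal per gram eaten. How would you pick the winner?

Best answer: That ranking can reward a diet simply for producing small meals, because it credits leftover food and baseline waiting to the latest few grams. Estimate gut fullness after each meal instead:

x = max(0, √x_previous − k × gap/2)² + grams.

Start at zero after a long pause. Here gap is the time since eating stopped, and k is one shared emptying constant, chosen to predict held-out control intervals. Fit `interval ~ fullness * diet + (1 | rat)` separately for day and night, then compare slopes and predicted waits at equal fullness. Fibre may also slow emptying, which needs its own measurement.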